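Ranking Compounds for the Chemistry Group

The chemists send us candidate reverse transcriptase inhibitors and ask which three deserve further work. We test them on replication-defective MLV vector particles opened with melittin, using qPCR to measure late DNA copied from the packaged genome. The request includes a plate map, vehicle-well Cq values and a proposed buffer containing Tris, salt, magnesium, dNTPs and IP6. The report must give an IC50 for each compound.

1. **Add neutralized ATP or CTP to 6.7 mM final.** Without millimolar ribonucleotides, even vehicle wells make little long DNA, leaving almost no range for measuring inhibition. GTP, UTP and extra IP6 preserve cores but cannot restore full activity.
2. **Set the other final concentrations.** Use 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin and dATP/dCTP/dGTP/dTTP at 52/60/46/80 µM. Hold IP6 at 40 µM, because synthesis drops above 160 µM.
3. **Treat particles with DNase, then inactivate it.** Residual plasmid would resemble uninhibited synthesis.
4. **Incubate with compound dilutions for 10 hours at 37 °C.** Column-purify before qPCR to limit carryover.
5. **Validate the signal.** Omitting dNTPs or adding AZT triphosphate should cut it sharply. Also omit the ribonucleotide, since that dependence is documented in only one MLV buffer.
6. **Fit curves once vehicle wells clearly exceed background.** Normalize background-subtracted copies to vehicle, and report each 50% point with the buffer composition, because nucleotide levels can affect potency.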